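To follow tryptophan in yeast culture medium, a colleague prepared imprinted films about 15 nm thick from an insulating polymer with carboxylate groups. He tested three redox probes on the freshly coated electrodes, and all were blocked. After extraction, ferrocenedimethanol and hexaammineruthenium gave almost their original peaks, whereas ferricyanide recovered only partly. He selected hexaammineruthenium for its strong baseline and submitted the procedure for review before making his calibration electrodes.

The partial recovery makes ferricyanide the most promising of the three. Tryptophan can lower the current only where the film still controls the probe's reaction. Removing the template leaves a thinner, more porous layer, and the other two probes now behave almost as though it were gone. They are likely to miss rebinding, even though the intact coating stopped them.

Before calibrating, he should prepare fresh imprinted and non-imprinted electrodes for each probe, including 10 mM ferricyanide in pH 7.4 phosphate buffer. He should record peaks on the bare surface, after coating and after extraction (I₀). He should then rinse with a fixed volume of water, incubate in stirred, probe-free tryptophan until the response levels off, rinse identically and record I.

The probe to keep is the one with a large S = (I₀ − I)/I₀ and a clear margin over the non-imprinted film. Support for ferricyanide comes from a narrow range of materials, so this check matters for his polymer. He will also need blanks and spiked medium, since other medium components may adsorb.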